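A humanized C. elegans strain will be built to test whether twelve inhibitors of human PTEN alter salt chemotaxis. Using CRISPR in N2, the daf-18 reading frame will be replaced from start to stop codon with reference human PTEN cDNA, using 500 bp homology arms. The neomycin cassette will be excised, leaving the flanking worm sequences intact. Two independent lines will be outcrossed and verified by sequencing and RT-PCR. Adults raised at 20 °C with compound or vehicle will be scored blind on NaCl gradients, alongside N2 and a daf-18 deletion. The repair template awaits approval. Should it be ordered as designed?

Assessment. The screen depends on human PTEN restoring chemotaxis well enough for inhibition to produce a measurable loss. Catalytic compatibility is a minor concern, since PTEN and DAF-18 both dephosphorylate PIP3 and so oppose the insulin-like signaling that shapes salt preference. Regulatory disruption is also unlikely, because cassette excision leaves the native promoter and 3′ untranslated region in place. Maternal DAF-18 could briefly disguise a nonfunctional replacement, but it will have disappeared after the generations needed to expand outcrossed homozygotes.

The harder question is how much PTEN those later generations will make. Replacing everything from start to stop removes all the daf-18 introns and substitutes a single-copy, intronless sequence with human codon usage. In worms, splicing promotes expression, and poorly matched codons can reduce both translation and message stability. Foreign intronless sequences are also prone to germline silencing, which can become established during propagation. That silencing may spare the sensory neurons, but weak expression would still affect them, and there is no multicopy array to compensate.

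The planned verification would not exclude this. Sequencing establishes the edit and RT-PCR detects a transcript, yet both can pass with too little protein. Two independent lines would share the same weakness. The N2 and deletion controls would expose failed rescue, but only after construction, and a strain already behaving like the null leaves the twelve inhibitors almost nothing to reduce. Recoding costs little before synthesis and sacrifices nothing relevant, because the compounds act on the protein.

The template should therefore be revised before ordering to encode the identical human amino acid sequence with worm-adapted codons and about three short synthetic introns, keeping the arms and excision scheme. Inadequate rescue by the reference cDNA is a substantial risk rather than a certainty, but confidence is high that the revision offers better odds. Before any compound is tested, both expanded lines should show chemotaxis on vehicle that approaches N2 and is clearly separated from the deletion.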